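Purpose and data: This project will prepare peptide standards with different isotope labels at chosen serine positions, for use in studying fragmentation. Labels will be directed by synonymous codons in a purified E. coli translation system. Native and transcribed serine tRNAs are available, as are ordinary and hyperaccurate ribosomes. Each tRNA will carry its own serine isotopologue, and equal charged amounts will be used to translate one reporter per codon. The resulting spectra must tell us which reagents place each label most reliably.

Planned analysis: Our primary condition will combine transcripts for all serine isoacceptors with hyperaccurate ribosomes, keeping competitors evenly matched. Substituting only the broad wobble reader could let stronger native tRNAs invade its replacement's codons. These ribosomes exclude third-position G:A pairing (anticodon base first) yet permit C:A, so we will inspect the A-ending codon first.

We will calculate each tRNA's share as its overlap-corrected intensity over the competitors' total, and use only codons with a clearly dominant reader. Existing evidence concerns leucine and valine, so we will also measure a mixed set to check the expectation for serine.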